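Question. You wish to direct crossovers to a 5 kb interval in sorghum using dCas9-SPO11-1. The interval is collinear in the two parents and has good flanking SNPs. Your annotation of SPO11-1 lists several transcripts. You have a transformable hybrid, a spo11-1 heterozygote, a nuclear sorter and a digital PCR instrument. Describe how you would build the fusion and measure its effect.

Model answer. An inversion could prevent recovery of crossovers, but collinearity rules that out.

The less obvious decision is how to represent a gene that yields more than one message. Cloning a single mature transcript fixes one splicing outcome and discards any help that introns give to expression. The resulting transgene can encode the expected protein yet fail in the tissue where it is needed.

Here, choosing one SPO11-1 transcript could give an inactive fusion, and the interval would be wrongly judged unresponsive. In rice, a cDNA fusion can leave null mutants sterile although the genomic version, under the same promoter, restores fertility. The mechanism is unproven and laboratories' results are mixed, so sorghum requires a direct test.

Start with the genomic sequence, retaining all introns. Transform material from the heterozygote's progeny, genotype for homozygous mutants, and score seed set against mutants given dCas9 alone. Fertility in wild-type plants is uninformative because their own gene provides it. Blot anther extracts to check that rescue comes with intact fusion protein.

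Next, screen hybrid events for protein, individual guides and target binding. Type their pollen nuclei together with those of a wild-type hybrid and a mixture of pollen from both parents. The mixture contains no true recombinants, so it measures errors that may be as frequent as crossovers within 5 kb. Report the raw ratio and (test − background)/(control − background), propagating uncertainty from all three counts.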